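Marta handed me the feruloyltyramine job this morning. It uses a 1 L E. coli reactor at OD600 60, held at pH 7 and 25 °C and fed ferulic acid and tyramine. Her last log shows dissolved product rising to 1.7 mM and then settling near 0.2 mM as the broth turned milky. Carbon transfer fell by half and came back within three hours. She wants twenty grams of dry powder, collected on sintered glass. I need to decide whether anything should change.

That peak tempts me to add crystals at feed start, but it is the wrong thing to fix. Pure crystals and crude precipitate both flatten it, and both tend to leave a broth that blocks the frit. Respiration would still drop, although it might recover more readily, and I would get no extra product. The evidence is limited and qualitative, but I have no failed filtration to justify experimenting. The overshoot stays.

I will feed ferulic acid at 5 mM/h with 10% excess tyramine and wait for precipitation to begin unaided. A dip like Marta's needs no action. A lasting one with substrate building up means a slower feed if early, or harvest if late.

To track the solid, I will dissolve whole broth in pH 11 buffer, assay it and subtract the supernatant concentration.

Timing also matters, since more than two days at 4 °C spoils filtration. I will vacuum-filter through 16–40 µm glass straight after stopping, wash twice with 40 mL of 2% HCl and dry the cake. Then I will check filtrate loss and purity by mass.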